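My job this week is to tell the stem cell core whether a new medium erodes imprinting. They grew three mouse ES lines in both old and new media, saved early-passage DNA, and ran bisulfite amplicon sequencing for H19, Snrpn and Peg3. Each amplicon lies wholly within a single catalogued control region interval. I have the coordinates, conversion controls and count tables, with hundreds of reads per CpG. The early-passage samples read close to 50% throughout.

Could filtering by the catalogue cost me anything? It does when sequencing covers imprinted CpGs in a gap between annotated pieces or just past an edge, as can happen with RRBS. Then most of a locus's evidence may be thrown away, and the intervals need merging or extending wherever the imprint pattern carries on.

Here, though, every amplicon sits inside one interval. The overlap keeps every CpG that was measured, and shifting an edge couldn't add a single read. I'll use the coordinates as supplied and score in the ordinary way.

First, I'll check the conversion controls, since unconverted cytosines would look methylated and could hide a loss.

Second, I'll retain CpGs with at least 20 reads in every sample. At this depth that should be nearly all of them, and it ensures that each culture is judged on the same positions.

Third, I'll work out 100 × methylated reads / total reads at each position and take the mean for each amplicon. All retained positions go in, whether or not they differ significantly, because picking only the changed ones would overstate the effect.

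Fourth, I'll subtract each line's old-medium score from its new-medium score and show both beside its early-passage value. The starting values near 50% are what I'd expect from intact imprints, so there is something to lose. A consistent fall in the new medium beyond any fall in the old would point to the medium. A similar fall in both would suggest time in culture or another shared condition.

Finally, I'll send the core the scores, CpG counts and paired differences. My replicates are the three lines, however many reads each has, so I'll be cautious about small shifts. The conclusion will apply to the assayed stretches of these three loci, and I can start on the tables this afternoon.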